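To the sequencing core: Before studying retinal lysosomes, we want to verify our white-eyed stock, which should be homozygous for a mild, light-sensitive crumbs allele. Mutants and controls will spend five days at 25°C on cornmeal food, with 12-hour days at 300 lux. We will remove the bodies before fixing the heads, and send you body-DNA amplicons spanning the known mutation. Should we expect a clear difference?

Fixative damage to DNA would be our usual concern, but your bodies never meet the fixative. You are also comparing a conditional mutant under mild conditions, where a trait that needs stimulation may fail to develop. For this allele's enlarged Arl8 compartments, 300 lux would risk a false negative, and the established regime is 12-hour days at 2,100–2,500 lux with dark nights.

That matters only when the answer is read from the induced trait. Your flies' lysosomes may well look alike, but you are reading an inherited sequence, which is the same under any room lamp. If the stock is correct, expect the mutation in its traces and none in the controls. Keep the lighting as planned and send the amplicons.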